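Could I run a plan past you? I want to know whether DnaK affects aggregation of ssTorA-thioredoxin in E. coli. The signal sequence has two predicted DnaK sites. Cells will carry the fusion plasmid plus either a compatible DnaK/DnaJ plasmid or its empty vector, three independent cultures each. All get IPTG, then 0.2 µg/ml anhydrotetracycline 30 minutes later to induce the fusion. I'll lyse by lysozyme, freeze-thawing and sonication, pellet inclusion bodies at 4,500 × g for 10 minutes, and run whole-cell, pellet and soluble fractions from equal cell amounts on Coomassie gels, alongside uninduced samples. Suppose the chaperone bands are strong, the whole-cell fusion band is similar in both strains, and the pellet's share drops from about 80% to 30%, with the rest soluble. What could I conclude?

Let's follow what goes into the tubes. IPTG also commits the cell to making two extra proteins, which could slow fusion synthesis and so reduce aggregation. But moving half the fusion out of the pellet that way should take a substantial fall in production, and our whole-cell bands are similar. Both strains get the same inducers, and this anhydrotetracycline dose should barely affect translation.

Next, lysozyme is about 14 kDa, close to our roughly 16 kDa fusion, and can stick to pellets. However, we add it equally to both strains, and our uninduced samples show its contribution, so it is unlikely to create a 50-point difference.

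Then we sonicate and spin gently. A spin at 4,500 × g collects large inclusion bodies but can leave small aggregates suspended. That limits what we mean by soluble, although the loss of large aggregates remains real.

We can therefore conclude that overproducing DnaK/DnaJ substantially reduces the fusion's accumulation in inclusion bodies, raising the supernatant share from about 20% to 70% at similar total expression. We haven't shown that this protein is folded, that DnaK acts without extra DnaJ, or that it acts through the two predicted sites. Mutating those sites would address the last question.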